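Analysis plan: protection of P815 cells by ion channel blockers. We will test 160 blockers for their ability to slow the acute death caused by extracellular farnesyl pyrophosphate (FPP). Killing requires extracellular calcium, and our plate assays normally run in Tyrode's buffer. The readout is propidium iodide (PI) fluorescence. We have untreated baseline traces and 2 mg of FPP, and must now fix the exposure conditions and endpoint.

Exposure. Cells will receive FPP before calcium, because FPP can precipitate in calcium-containing buffer. We expect detectable death at 9–12 µg/mL this way, whereas Tyrode's would require about 30–60 µg/mL.

After two calcium-free PBS washes, we will plate 100,000 cells in 80 µL of 0.9% NaCl with 2.5 µg/mL PI. Blockers will preincubate for 25 minutes before the baseline reading. Each well will then receive 20 µL of 5× FPP in saline and, exactly 10 minutes later, CaCl₂ to 2 mM.

Dose. A pilot will cover 6, 9, 12, 18 and 30 µg/mL, and the screen will use the lowest reproducibly effective dose. Since the buffers differ in more than calcium, addition order is only the likely source of the saving. The pilot will therefore include both orders in saline.

Analysis. We will read every 30 seconds for an hour, divide by each well's baseline, and compare blocker curves with vehicle curves. FPP-only and calcium-only wells must stay flat. Apparent protectors will be checked for calcium chelation.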